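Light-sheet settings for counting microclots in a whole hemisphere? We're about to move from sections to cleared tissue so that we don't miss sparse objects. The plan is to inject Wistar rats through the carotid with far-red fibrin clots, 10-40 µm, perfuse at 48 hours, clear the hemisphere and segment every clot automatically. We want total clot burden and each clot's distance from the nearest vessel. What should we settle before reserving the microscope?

Settle the perfusion time before the optics. Clots of this kind can be undetectable throughout the vessels and parenchyma of a rat brain by the next day, even when they were delivered properly. Imaging more volume won't recover a signal that was gone before fixation, and a zero from your software would establish neither clearance nor escape into tissue.

Perfuse at about one hour. Put a small number of polystyrene beads, in another channel, into the same syringe, and choose a clearing method compatible with polystyrene, since some organic solvents dissolve it. Discard hemispheres whose bead count falls far below expectation.

If 48 hours matters, first process a few co-injected animals at 1 and 24 hours. The evidence for one hour is thin, so if you see only beads then, verify the clot label and go earlier. If clots are lost overnight, immunostain for fibrin to test for dye loss and stay early. If they remain, try longer intervals.

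To measure movement away from vessels over several days, use 15-25 µm beads, and reserve your first clot scans for the one-hour brains.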